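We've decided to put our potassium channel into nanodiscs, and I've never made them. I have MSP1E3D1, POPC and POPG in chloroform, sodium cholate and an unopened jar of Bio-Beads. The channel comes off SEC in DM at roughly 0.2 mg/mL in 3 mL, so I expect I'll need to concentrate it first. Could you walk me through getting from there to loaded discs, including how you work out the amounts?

Yes, concentrate first, then mix channel, MSP and lipid in cholate and remove the detergent. I'd start at 1 channel to 10 MSP to 1,200 lipids. MSP1E3D1 takes about 120 to 130 lipids per copy, with two copies per disc, and the excess discs favour single occupancy.

Calculate per tetramer. Assuming 100 kDa (substitute your own mass), your 0.6 mg is 6 nmol. That needs 60 nmol MSP, about 2 mg at 32.6 kDa with its tag, and 7.2 µmol lipid. At 3:1, that's 4.1 mg POPC and 1.4 mg POPG.

1. Wash the Bio-Beads in methanol, then thoroughly in water, then buffer, such as 20 mM HEPES pH 7.5 with 150 mM KCl. Keep them wet.
2. Dry the lipids in glass under nitrogen, then under vacuum for several hours.
3. Dissolve the film in 145 µL of buffer containing 100 mM cholate, giving 50 mM lipid. Sonicate until clear.
4. Concentrate the channel to about 0.4 mL with a 50 kDa cutoff, or 100 kDa if it's large enough. At 50 kDa, choose polyethersulfone (Vivaspin) if you can, since it tends to pass free DM, whereas regenerated cellulose (Amicon) leaves more for the beads to remove. Remeasure the protein and scale the amounts to match.
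5. Combine lipid, channel and MSP in about 0.9 mL, giving 8 mM lipid and 16 mM cholate. Leave it on ice for an hour.
6. Add 0.6 g of damp beads in two portions, two hours apart, and rotate overnight at 4 °C.
7. Remove the beads, spin, and run on a Superdex 200 or Superose 6 without detergent. Check fractions for both proteins by SDS-PAGE.

Empty discs will be the majority. If the channel has a tag the MSP lacks, use it to remove them before SEC. If both are His-tagged, cleave the MSP's tag beforehand.

Before committing the channel, make small empty batches at 100, 120 and 140 lipids per MSP and choose the sharpest peak. A large void peak usually means too much lipid. If the channel precipitates, add the beads more gradually or remove detergent by dialysis.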